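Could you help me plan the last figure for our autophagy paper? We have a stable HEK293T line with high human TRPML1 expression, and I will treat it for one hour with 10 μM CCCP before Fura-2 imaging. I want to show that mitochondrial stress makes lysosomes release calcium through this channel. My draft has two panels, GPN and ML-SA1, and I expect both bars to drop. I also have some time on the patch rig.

Plan for the GPN bar to drop and the ML-SA1 bar to rise. ROS-driven opening can partly empty lysosomes while boosting agonist-evoked release by more than the lost driving force reduces it, even at high expression. That divergence would support your proposal of ongoing TRPML1 activity.

1. Titrate ML-SA1 to leave headroom, since saturation or a nearly exhausted store can erase the increase.
2. Image each probe on its own sister coverslip in zero Ca²⁺ with 1 mM EGTA.
3. Plot baseline-corrected CCCP/vehicle ratios side by side. Two decreases would suggest depletion without settling whether gating changed.
4. Use the rig for whole-endolysosome recordings, looking for greater basal current with the lumen controlled. Inhibition may require 50 μM ML-SI3.
5. Repeat those recordings with 5 mM N-acetylcysteine and with oxidant-insensitive zebrafish TRPML1.1. Both should largely prevent the rise, though neither is established for Fura-2 peaks.
6. Check acute CCCP effects and lysosomal pH, preferably with something more sensitive than LysoTracker.

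Describe the leak as an inference, because you are not measuring luminal calcium and GPN can also affect the ER.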